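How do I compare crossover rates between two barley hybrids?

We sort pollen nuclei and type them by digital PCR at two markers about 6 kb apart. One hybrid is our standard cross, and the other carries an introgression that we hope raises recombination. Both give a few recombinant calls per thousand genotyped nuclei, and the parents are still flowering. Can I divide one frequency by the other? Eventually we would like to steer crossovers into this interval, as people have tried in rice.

Best answer: Collect pollen from those parents now. Over such a short distance, typing errors can create as many apparent recombinants as meiosis does, pulling your ratio toward one.

Mix pollen from the two inbred parents and process it alongside both hybrids. Neither parent can produce a recombinant between your markers, so every such call in the mixture is false. Drop probes that separate alleles poorly, then divide recombinants by genotyped nuclei for each sample and calculate:

Fold change = (test − mixture)/(standard − mixture).

Report the raw ratio too. Carry the uncertainty from all three counts into your interval, since little may remain in the denominator. Measure your own background rather than borrowing a rice value.

As for steering crossovers, the rice dCas9-SPO11-1 fusion should be built from genomic SPO11-1 with its introns, then shown to restore fertility to a spo11-1 null. A cDNA version can fail that test under the same promoter and should not be expected to stimulate anything. Results vary between laboratories, so check both rescue and stimulation in barley yourself.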